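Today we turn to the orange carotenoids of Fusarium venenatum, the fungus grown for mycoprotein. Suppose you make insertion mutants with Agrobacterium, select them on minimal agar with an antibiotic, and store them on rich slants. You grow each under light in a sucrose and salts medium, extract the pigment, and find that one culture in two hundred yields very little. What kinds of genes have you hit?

Most people cross off nutritional genes because selection used minimal agar, but that assumes each colony fed itself. It grew among bacteria and untransformed hyphae, which may have supplied what it lacked. We aren't certain of that mechanism, so we test the mutants themselves.

And rarity won't protect you. Multiply the frequency of auxotrophs by their chance of scoring, then divide by the hit rate. If one strain in a thousand is deficient, and all of those yield little pigment, they make up a fifth of your hits.

So obtain a bacteria-free, single-spore culture of each hit. Put equal numbers of washed spores on rich medium, selection medium without antibiotic, and screening medium. Keep strains apart, and compare them with the parent after a week. If a strain thrives only on rich medium, try other carbon sources, ammonium, and nutrient supplements, first pooled and then individually. Does one addition bring back both biomass and pigment? Then nutrition explains your hit. Before you name the gene responsible, complement it.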